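When a measurement grows with two different things, an excess of one is easily mistaken for an excess of the other.

Brain waves recorded on widely spaced electrodes illustrate this. Calculated speed increases with a wave's complexity as well as its pace, probably because differently oriented timing gradients cancel when averaged. The condition with more intricate waves can wrongly appear the faster.

So does LysoTracker Deep Red, a dye associated with cell stress. In tumour spheroids it collects in the living rim, so its total signal reflects how much viable tissue there is. Read as stress, it would single out the thriving controls.

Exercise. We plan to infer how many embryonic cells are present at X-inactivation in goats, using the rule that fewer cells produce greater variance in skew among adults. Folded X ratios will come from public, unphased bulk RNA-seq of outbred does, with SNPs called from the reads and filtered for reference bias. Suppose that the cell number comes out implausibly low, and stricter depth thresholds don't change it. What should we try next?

Solution. Look for a second contributor to the X ratio, as complexity contributes to speed and tissue amount to fluorescence. Some public goat samples have one: their alleles are unbalanced on autosomes too, possibly through pooling, contamination or chimerism. These does would appear strongly skewed, inflating the variance and lowering the inferred cell number. Greater depth would only measure the misleading ratios more precisely.

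However tight and consistent an X imbalance is, it cannot alone demonstrate skewed inactivation. For every doe, rerun variant calling, filtering and folded fitting on the two autosomes that best match the X in size, keeping all thresholds identical. Plot them against each other and the X, where globally affected samples should be high on all three. Confirm a baseline of 0.50–0.60, exclude every sample with either autosome at 0.60 or more, and recalculate the variance from those left.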